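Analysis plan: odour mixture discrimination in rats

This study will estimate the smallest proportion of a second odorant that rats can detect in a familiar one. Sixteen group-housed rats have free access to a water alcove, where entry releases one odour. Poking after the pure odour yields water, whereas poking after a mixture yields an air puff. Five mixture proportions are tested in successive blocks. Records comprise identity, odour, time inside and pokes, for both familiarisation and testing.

Entry alone does not show that a rat intends to drink. Treating fleeting entries as withheld responses would inflate false alarms and make the detectable proportion seem too high.

We will therefore graph familiarisation stay times, split by whether a poke occurred. If brief, pokeless stays form a distinct cluster, we will set one minimum duration above that cluster, with almost no pokes beneath it, before computing sensitivity. Shorter stays will be excluded irrespective of odour or response, and longer pokeless stays retained. Otherwise, all stays will count.

Withholding rates will be (pokeless stays + 0.5)/(stays + 1), per rat and block. Sensitivity will be d′ = z(mixture rate) − z(pure rate), where z is the standard normal quantile, with threshold at d′ = 1.

Because odour arrives before the rat leaves, a rapid exit may be true rejection. We will accordingly present thresholds before and after exclusion, results at adjacent minimum durations, and the percentage excluded for each odour. A steep fall in withholding to mixtures will mark the filtered estimate as unreliable.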